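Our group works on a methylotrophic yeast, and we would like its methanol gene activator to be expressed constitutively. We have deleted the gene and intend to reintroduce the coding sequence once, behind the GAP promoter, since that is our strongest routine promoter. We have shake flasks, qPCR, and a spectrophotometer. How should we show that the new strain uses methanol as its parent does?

Plan for several copy numbers, because one will probably fall short. Activators such as Mit1 and Mpp1 are themselves strongly induced by methanol, just when GAP-driven supply can decline. With a single copy, expect weaker target expression, with slow methanol growth in Komagataella phaffii and none in Candida boidinii. Healthy growth on glucose says nothing about this.

First, construct strains with one, two, and possibly three copies, and verify each count. Complement the deletion under the native promoter as well. Its activator level on methanol is your benchmark.

Second, sample just before the shift and at one, two, three, and four hours. Assay the activator, alcohol oxidase, dihydroxyacetone synthase (DAS), and FLD1 transcripts. Normalize to ACT1 and express every strain relative to the same glucose-grown control. Finish the series even if the first hour looks good, as an early advantage can reverse.

Third, expose cells to 0, 0.01, 0.1, and 1% methanol for two to three hours and compare transcripts. Native alcohol oxidase and DAS expression should crest around 0.1%. Added copies can rescue growth without bringing back this pattern.

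Fourth, run a pilot to choose later sampling times for each strain, then follow growth over several days.

Fifth, track formaldehyde in those cultures. Combine equal volumes of supernatant and Nash reagent, incubate at 30°C for 30 minutes, and read at 410 nm, diluting into a standard range of 0.04–0.2 mM. Expect a passing peak. If it persists, formation and consumption are probably out of balance. If a nongrowing culture has none, it is probably oxidizing little methanol.

Finally, take the smallest copy number that reproduces control growth and clearance. More is not always better, since excess activator can lower target expression and raise formaldehyde in C. boidinii. If nothing matches, or you need normal concentration responsiveness, retain the native promoter. These expectations rest on a few batch-grown strains, so let your own measurements set the dosage.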